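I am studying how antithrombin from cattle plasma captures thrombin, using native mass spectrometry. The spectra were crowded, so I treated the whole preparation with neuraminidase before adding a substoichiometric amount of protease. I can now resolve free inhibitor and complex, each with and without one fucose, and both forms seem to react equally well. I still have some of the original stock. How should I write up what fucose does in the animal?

So far, your conclusion covers only desialylated antithrombin. A fucose can stay attached yet lose its effect: in human alpha-1-antitrypsin M1V, core fucose appears to favor elastase complexes through the sialylated glycan tips, and neuraminidase erases that advantage. Your protein needs its own check.

Give untreated and digested aliquots the same thrombin dose in at least three independent experiments. For resolved peaks differing only by one fucose, calculate R = complex/free intensity, then F = R(fucosylated)/R(non-fucosylated). Compare F between treatments. If the untreated peaks cannot be resolved, report the native effect as undetermined.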